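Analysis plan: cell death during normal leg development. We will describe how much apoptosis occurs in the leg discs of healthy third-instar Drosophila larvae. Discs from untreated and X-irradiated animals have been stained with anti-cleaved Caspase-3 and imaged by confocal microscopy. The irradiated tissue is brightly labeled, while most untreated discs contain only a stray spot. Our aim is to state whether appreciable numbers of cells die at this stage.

We will compare markers before concluding that death is rare. In larval eye discs, anti-cleaved Caspase-3 can detect induced death well yet miss normal death, so our irradiated samples establish only that staining worked. Anti-cleaved Dcp-1 can reveal overlooked progenitors just ahead of the eye's morphogenetic furrow. That evidence is thin, and some labs see almost nothing with Dcp-1 either, for unknown reasons. Leg discs therefore need their own check, with no pattern assumed.

1. Stain untreated siblings in parallel with Caspase-3 or cleaved Dcp-1 (Asp216, initially 1:200). Use separate tubes, because both antibodies are raised in rabbit.
2. Outline matching anatomical regions on maximum projections, since whole-disc measurements dilute local signal.
3. Holding imaging settings and threshold constant for each marker, divide positive pixels by total pixels in each region.
4. Test any signal by knocking down *reaper*, *hid* and *grim* together in that region, which should nearly abolish it.

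We will report marker, location and labeled fraction. If both stains are nearly blank, we will state that little apoptosis was detected under these conditions, without claiming that none occurs.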